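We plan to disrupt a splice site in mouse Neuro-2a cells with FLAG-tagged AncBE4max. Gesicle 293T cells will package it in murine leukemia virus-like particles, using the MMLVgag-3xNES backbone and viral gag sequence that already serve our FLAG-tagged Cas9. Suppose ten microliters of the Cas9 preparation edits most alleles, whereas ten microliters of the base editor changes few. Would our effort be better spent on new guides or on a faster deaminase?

Choosing either now would treat editing per microliter as editing per molecule. To see the difference, let V be the volume added, P the p30 capsid concentration, and E the editor concentration. The editor dose is

D = V × E = V × P × (E/P).

Editing depends on D and on everything that follows, including entry, release, deamination and repair. Fixing V leaves both P and E/P free to differ between cargoes, so sequencing cannot identify the weak step.

Measure E by FLAG ELISA and P by p30 ELISA in parallel preparations. If P is low, repair production. If both terms resemble those for Cas9, test editor and guide by plasmid or mRNA.

If E/P is low, human-codon-optimize the fusion's Gag and keep the helper as it is. Native Gag limits this editor's supply, and recoding roughly doubles E. That may reflect fuller particles or more editor-bearing ones, and the equation does not say which. Check the editing gain against the native fusion with independent preparations, several sites and nonsaturating doses.

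Measure E and P before paying for either guides or a new deaminase.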